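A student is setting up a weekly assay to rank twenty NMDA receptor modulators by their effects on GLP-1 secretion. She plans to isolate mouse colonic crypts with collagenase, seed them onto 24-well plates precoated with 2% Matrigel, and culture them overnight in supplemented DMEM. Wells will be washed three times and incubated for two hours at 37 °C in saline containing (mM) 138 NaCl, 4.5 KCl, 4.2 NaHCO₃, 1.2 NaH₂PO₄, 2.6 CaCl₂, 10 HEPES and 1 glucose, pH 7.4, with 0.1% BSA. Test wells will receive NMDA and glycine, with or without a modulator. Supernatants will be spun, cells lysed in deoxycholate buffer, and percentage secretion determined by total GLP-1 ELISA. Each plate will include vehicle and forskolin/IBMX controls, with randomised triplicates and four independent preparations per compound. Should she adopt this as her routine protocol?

The saline contains no magnesium, which makes pharmacological sense because magnesium blocks NMDA receptors at resting potentials. That approach suits brain slices, which hold themselves together, and neurons attached electrostatically to polylysine. Overnight crypt cultures are anchored differently. They grip a thin Matrigel coat through integrins, whose ligand-binding sites normally use magnesium. The 2.6 mM calcium will maintain cadherin contacts between cells, but it is a poor substitute at those integrin sites.

Three washes followed by two warm hours could therefore loosen the crypt fragments, and detached intestinal epithelium is prone to die. Fragments lost during washing would reduce the signal, while those lifting during incubation would be spun out of the supernatant and omitted from the well lysate. This would shrink the denominator, and leakage from damaged cells would enlarge the numerator. Both errors inflate percentage secretion, so a compound affecting survival or attachment could be ranked as a secretory modulator. Vehicle wells would share the problem without necessarily revealing it, and surviving cells might still respond to forskolin/IBMX.

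Other concerns carry less weight. A total GLP-1 assay detects the DPP-4 cleavage product, so an inhibitor is not essential. Low glucose provides a reasonable baseline, glycine supplies the required co-agonist, and normalising to content handles uneven L-cell numbers provided the cells are retained. Simply restoring ordinary magnesium is not a safe solution, however, because it could suppress the response being ranked.

She should not adopt the protocol yet. Detachment is a credible risk on mechanistic grounds, although its severity over two hours is uncertain. The one precaution is to pilot the full wash and incubation sequence with zero, roughly 0.1 and 1.2 mM magnesium, comparing crypt retention, LDH release, GLP-1 in the spun pellet and antagonist-sensitive NMDA responses. She should then use the lowest concentration that keeps the cultures attached and intact while preserving a clear response. If none does both, this preparation is unlikely to rank the compounds reliably.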